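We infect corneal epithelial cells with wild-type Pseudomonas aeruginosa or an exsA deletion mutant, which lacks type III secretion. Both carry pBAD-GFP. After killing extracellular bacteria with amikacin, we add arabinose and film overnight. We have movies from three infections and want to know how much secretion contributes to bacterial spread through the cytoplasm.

Consider how a cell comes to be scored as showing spread. Bacteria enter, deliver effectors through the type III secretion system (T3SS), and disperse. Let W and M be the fractions of invaded cells showing spread with wild type and mutant. You want W − M.

Inducing pBAD-GFP with arabinose can reduce secretion, lowering wild-type spread by some amount d. The mutant stays in vacuoles regardless. Your movies therefore give (W − M) − d, which understates the contribution of secretion.

Because d has no established value, change the labels. Give wild type a T3SS-promoter GFP reporter, which needs no inducer and consistently marks cytoplasmic bacteria. Keep pBAD-GFP in the mutant, which cannot activate that reporter.

Infect at a multiplicity of 10. Add 200 µg/mL amikacin and propidium iodide at 3 hours, then 1% L-arabinose to mutant wells at 3.5 hours. Image hourly from 4 to 20 hours, scoring invaded, dye-excluding cells.

The reporter misses T3SS-off vacuolar bacteria, so report spread for T3SS-expressing wild type. Evidence covers one background and construct, so first compare wild-type spread under both labels.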